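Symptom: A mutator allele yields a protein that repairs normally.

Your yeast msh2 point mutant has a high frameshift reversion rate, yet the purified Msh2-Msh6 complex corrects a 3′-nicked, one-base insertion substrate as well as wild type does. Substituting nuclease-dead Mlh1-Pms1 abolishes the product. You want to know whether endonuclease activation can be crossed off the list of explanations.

The usual first move is to purify the protein again, but a fresh preparation in the same buffer may mislead you equally. At 100 mM KCl, even nuclease-dependent repair can hide faulty activation. Add up the KCl from every ingredient, including protein stocks. Then run mutant beside wild type at totals of 100 and 140 mM, in both repair and nicking reactions. If only the mutant declines, it has a salt-sensitive defect. The 140 mM figure comes from a single mutant, so use an intermediate level if your wild type weakens.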